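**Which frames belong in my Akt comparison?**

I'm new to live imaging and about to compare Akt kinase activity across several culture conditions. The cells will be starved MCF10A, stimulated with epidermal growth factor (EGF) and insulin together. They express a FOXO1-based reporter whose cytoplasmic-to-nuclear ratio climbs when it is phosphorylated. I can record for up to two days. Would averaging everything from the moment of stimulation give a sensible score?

**Best answer**

Leave out at least the first hour. With your cells and stimulus, the reporter needs about that long to become specific for Akt, so averaging from time zero includes a response you cannot attribute to Akt alone. Afterward, the signal does reflect Akt and drops when Akt is inhibited.

Alongside vehicle controls, titrate two Akt inhibitors separately, for example MK2206 and ipatasertib. Mark the stretch of the recording in which each suppresses the response. Pick one window inside it, such as 8.5–40 hours, and calculate every cell's median ratio there. Starting that late also avoids the first 4–8 hours, when saturation may make different activities look alike.

*Is moving the window guaranteed to solve it for me?*

Later scoring works in starved MCF10A cells given EGF plus insulin, which is exactly your setup. The particular hours are an example, and your inhibitor wells tell you which boundaries to use. Book the long recording, include both drugs, and apply the window they support to every condition.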